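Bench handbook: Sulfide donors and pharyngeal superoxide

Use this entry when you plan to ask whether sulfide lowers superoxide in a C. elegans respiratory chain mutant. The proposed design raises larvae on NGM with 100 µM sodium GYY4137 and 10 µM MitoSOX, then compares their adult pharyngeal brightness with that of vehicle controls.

1. Begin without worms, because this donor can quench MitoSOX on agar and mimic an antioxidant effect.
2. Prepare seeded vehicle and donor plates, each with and without dye. Copy your intended mixing and incubation so the comparison applies.
3. Subtract the matching dye-free backgrounds to isolate dye fluorescence. Less signal with donor means interference.
4. If signal drops, discard the shared-plate design. Try treating, washing and then staining, which remains unproven because donor may carry over.
5. Validate that procedure, or an independent sensor, with the donor before claiming that superoxide fell.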